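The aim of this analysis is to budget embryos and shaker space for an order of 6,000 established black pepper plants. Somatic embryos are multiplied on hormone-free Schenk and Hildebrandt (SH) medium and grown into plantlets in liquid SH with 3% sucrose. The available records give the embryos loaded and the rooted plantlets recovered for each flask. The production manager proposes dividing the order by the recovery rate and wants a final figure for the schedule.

The conversion sugar will be settled before the budget, because it could change the requirement about twofold. Sucrose-grown pepper plantlets have weak taproots, and roughly half can be lost at hardening despite a charcoal rooting stage. Budgeting from plantlet recovery could therefore leave half the order unfilled. The planned route will use hormone-free liquid SH with 30 g/L glucose replacing all sucrose, which should give thick taproots and near-complete survival after direct potting.

That expectation comes from a single laboratory, and greenhouse survival may be lower. A pilot will therefore follow at least three flasks per sugar through our own hardening conditions, with the flask as the replicate. We will rate taproot thickness, branching and glassiness. If only one group receives a charcoal passage, survival differences will be attributed to the whole route.

For each route, we will calculate these quantities:

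Yield = (plantlets ÷ embryos loaded) × (survivors ÷ plantlets).

Embryos required = 6,000 ÷ yield.

Flasks required = embryos required ÷ embryos per flask, rounded up.

The schedule will use the route with the higher measured yield, with a margin for variation between flasks.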